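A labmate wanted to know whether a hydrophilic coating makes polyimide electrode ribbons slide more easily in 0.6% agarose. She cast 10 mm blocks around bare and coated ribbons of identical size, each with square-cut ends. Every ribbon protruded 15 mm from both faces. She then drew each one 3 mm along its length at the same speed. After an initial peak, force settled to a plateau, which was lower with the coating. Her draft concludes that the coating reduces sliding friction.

The customary analysis treats a lower force as lower friction, and its weakness is that an advancing tip also has to break the gel. Sharp, thin tips tend to split it cleanly at almost steady force, while blunt ones can drive conical cracks and pack material ahead, raising the slope by tens of times. Insertion comparisons therefore need crack images and a separate friction test. That behavior is not consistent across laboratories, so she should check it directly if she later tests insertion.

In this experiment, though, both ends remain outside the block throughout the stroke. The square tips never touch agarose, and no new path is being cut. Her reading is right, and staining for cracks is unnecessary.

She should proceed by averaging each plateau and dividing by the contact area, which is the ribbon's perimeter times the 10 mm embedded length. That gives the sliding shear stress to compare across replicate blocks. The initial peak includes breaking adhesion and should be reported separately. I would approve the conclusion.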